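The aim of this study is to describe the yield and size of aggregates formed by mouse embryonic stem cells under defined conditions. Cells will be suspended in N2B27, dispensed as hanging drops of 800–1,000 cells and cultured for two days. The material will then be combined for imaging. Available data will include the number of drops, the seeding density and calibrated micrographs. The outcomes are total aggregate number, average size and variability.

The objects in the micrographs arise as cells adhere to one another within each drop. In N2B27, this ordinarily leaves multiple separate aggregates of uneven size. Complete coalescence is characteristic of serum and LIF drops and of round-bottomed N2B27 wells, so borrowing their expectations would predict too few aggregates, too large and too alike. Because the extent of this effect is poorly documented, it will be measured directly.

Approximately ten drops will be imaged in place shortly before collection. Their mean aggregate count, k, will give an expected total of drop number × k × recovered fraction. Seeded cells per drop divided by k will serve as an upper limit on average starting size.

Imaging coverage, magnification and the debris threshold will be chosen to capture the smallest aggregates seen, and none will be excluded as satellites. Results will show per-drop counts and the full size distribution. Any total well below expectation will be investigated for handling loss, fusion or overfiltering, even when it equals the drop number.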